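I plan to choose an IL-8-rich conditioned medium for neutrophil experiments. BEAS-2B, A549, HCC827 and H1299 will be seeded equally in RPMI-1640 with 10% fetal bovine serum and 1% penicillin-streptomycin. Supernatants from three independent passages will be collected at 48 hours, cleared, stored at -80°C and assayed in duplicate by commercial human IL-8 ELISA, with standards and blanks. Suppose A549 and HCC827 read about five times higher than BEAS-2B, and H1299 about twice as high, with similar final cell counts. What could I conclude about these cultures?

Let's follow the IL-8 from cell to plate reader. It is secreted for 48 hours, during which some stays inside cells, binds surface glycosaminoglycans or is taken up. Could that create the ranking? With equal secretion, BEAS-2B would have to lose about 80% of what A549 leaves in solution, which is unlikely. In any case, what remains soluble is what we will give the neutrophils.

Next we clear, freeze and thaw. Spinning removes cells and debris while soluble IL-8 stays behind. Some could stick to plastic, but 10% serum limits adsorption, and IL-8 keeps well at -80°C. These losses should be small and shared across samples.

Finally, we reach the ELISA. Could serum contribute signal? Any contribution should be slight in a human IL-8 sandwich assay, and identical medium cannot generate a fivefold difference. With readings within the standard curve, we can trust the comparison, and similar final counts make cell number an unlikely explanation.

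We can conclude that, under these conditions, A549 and HCC827 cultures accumulate about five times as much soluble IL-8 as BEAS-2B, and H1299 about twice as much, with roughly the same ratios per cell. Either A549 or HCC827 is a sensible source of IL-8-rich medium. This ranks these four cultures rather than cancer versus normal lung generally, and attributing a later neutrophil response to IL-8 would take a neutralisation experiment.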